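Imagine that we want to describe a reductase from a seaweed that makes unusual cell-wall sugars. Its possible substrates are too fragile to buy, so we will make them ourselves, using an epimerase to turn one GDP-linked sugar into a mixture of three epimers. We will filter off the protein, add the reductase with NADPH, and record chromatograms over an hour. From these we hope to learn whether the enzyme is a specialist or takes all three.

Count the falling peaks and you may call a specialist a generalist. While a reductase consumes one epimer, the others can decline as well, despite ultrafiltration. This is known for one Campylobacter jejuni epimerase and one filtration protocol, so with seaweed it is something to check for. Residual epimerase probably refills the depleted pool, but that explanation is untested. Spontaneous change or something in the reductase preparation could also do it.

So watch what appears. Take your first sample within five minutes, since a good substrate can vanish that quickly. Several peaks falling while one product rises should make you suspect interconversion. Compare products and NADPH use with a tube lacking reductase, because products can hide under starting peaks, and track free GDP for degradation.

Next, offer the starting isomer without ever adding epimerase. Products found only in the full mixture point to the other epimers, without telling you which. To narrow the choice, briefly use a more selective epimerase, if available, and identify the products' configurations. Then name as substrates only the isomers you can connect to a product.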